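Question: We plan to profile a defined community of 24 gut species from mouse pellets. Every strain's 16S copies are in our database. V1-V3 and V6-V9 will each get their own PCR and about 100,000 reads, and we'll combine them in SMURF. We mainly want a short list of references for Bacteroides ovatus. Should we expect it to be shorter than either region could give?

Best answer: The usual fear is a missing reference, but your database covers every strain.

I'd look instead at asking one model to explain separate measurements in proportions that it takes for granted. When such an assumption fails, the fit uses whatever freedom it has to cover the difference. Scanning microscopists meet this when they match still templates to a molecule that moved between scan lines: the ragged outline is explained with conformations that were never there.

SMURF assumes that a reference contributes equally to every region it amplifies, and its freedom lies in the reference frequencies. If B. ovatus amplifies unusually well in V1-V3, it can explain the excess by adding references predicted to amplify only there. Sequencing errors bring in near-identical ones too.

So expect a gain averaged over species, with no promise for yours. The joint run fits counts rather than intersecting lists, and a substantial minority of species do better with one region (perhaps two in five, on thin evidence).

Run the whole community three times with the same settings: each region alone, then both. Collect every B. ovatus group, split each group's frequency equally among its members, and normalize within the species to get p. Report the ambiguity, exp(−Σ p ln p), for each run, and take your provisional candidates from the lowest.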